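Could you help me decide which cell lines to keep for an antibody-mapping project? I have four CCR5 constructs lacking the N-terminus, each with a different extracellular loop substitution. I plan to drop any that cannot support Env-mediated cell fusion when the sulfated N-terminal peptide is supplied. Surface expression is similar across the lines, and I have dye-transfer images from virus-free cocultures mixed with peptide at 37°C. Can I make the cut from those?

Fused cells in those images arise when peptide-bound Env engages the shortened receptor, apparently slowly, before it probably inactivates. You could therefore discard usable constructs.

Retest first, including 200 μM peptide from mixing through a two-hour fusion-arrested hold. Late addition loses the benefit, because engagement needs peptide. Use each line's warmest nonfusing temperature, likely around 27°C; intact CCR5's 18°C is too cold. Follow with two hours at 37°C, still in peptide, and subtract peptide-free fusion. This timing is untested for your mutants, so extend holds to a plateau before dropping any.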